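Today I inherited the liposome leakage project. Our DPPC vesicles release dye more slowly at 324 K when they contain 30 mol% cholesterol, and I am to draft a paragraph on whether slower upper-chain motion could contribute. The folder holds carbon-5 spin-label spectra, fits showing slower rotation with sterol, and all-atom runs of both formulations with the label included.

Ordinarily I would cite the label's slowdown as the chains' slowdown, but that could rest my explanation on something the chains never do. In fluid DPPC simulations, a nitroxide can take twice as long to relax while the host segment mostly just gains order. Nor can I use a fixed-diffusion cone, which would turn that order into a spurious speed-up.

So I need order and time independently. I'll normalise the cross products of the two C–H bonds at sn-2 carbon 5 and of the label's two N–C bonds. For both formulations, I'll average P2(u(0)·u(t)) over molecules and origins, look for a plateau, and fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

If host S rises while wτ1 + (1 − w)τ2 holds steady, my paragraph should describe tighter confinement with similar relaxation time. That alone won't establish why leakage falls.

Other groups' findings are mixed, so I must check ours, using converged calculated spectra for the probe and NMR relaxation for the host.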